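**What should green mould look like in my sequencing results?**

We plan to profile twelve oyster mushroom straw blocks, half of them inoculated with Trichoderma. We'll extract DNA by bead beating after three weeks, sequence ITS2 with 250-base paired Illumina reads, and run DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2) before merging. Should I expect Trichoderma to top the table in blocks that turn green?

**Best answer**

Your table will describe only the read pairs that get through filtering and merging. Whenever passing a cleanup depends on a property that varies among the things being counted, some kinds are removed more than others, and the remainder misrepresents the sample.

Immunologists meet this when they filter-sterilise the remains of enzyme-killed bacteria. The inflammatory activity they want to measure can disappear, possibly because it sits in clumps too big for the pores.

For you, the deciding property is read quality. In ant fungus gardens, Trichoderma forward reads can deteriorate at around base 125, for unconfirmed reasons. I'd suspect the same in straw, though it needs checking. If so, a green block could appear almost free of mould, with the mushroom's share inflated.

Standard DADA2 processing can erase even a dominant genus this way, and cutting off each read's bad tail beforehand can rescue it. After removing primers and read-through, run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20 on every sample. Filter the surviving pairs as planned, with minLen=50, then learn errors, denoise and merge. Process the same files without window trimming too. If your blocks are affected, trimming should raise both the fraction of raw pairs merged and the Trichoderma count.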